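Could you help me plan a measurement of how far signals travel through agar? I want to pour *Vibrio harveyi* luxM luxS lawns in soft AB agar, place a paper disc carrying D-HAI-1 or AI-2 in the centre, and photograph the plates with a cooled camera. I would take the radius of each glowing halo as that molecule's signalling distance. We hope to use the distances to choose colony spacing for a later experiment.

Most people would start with one signal per plate and compare halos. But a halo depends on the lawn's response as well as on the molecule's spread. In liquid AB at mid-exponential phase, one strain of this genotype makes only about a thousandth as much light with HAI-1 as with AI-2, yet HAI-1 lifts its response to low AI-2 roughly twofold. If your lawn behaves similarly, HAI-1 could travel far without leaving a visible halo. Different labs get different answers even in liquid, so find out what happens on your agar.

1. Grow three independent cultures and pour lawns with identical inoculum and agar depth.
2. Before using discs, mix vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both evenly into separate plates. These doses come from liquid culture and may need adjusting.
3. Image during early growth and at your intended mapping time, using a fixed, unsaturated exposure, and confirm that growth is similar. HAI-1 alone is said to induce other double mutants after 14–16 hours, so timing could matter.
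4. Compare HAI-1 with vehicle, and the mixture with AI-2. If neither comparison shows an increase, confirm the stock with a dedicated HAI-1 reporter before continuing.
5. If HAI-1 alone lights the lawn well, map it on plain lawns. If it mainly strengthens the AI-2 response, try placing its disc on lawns containing uniform low AI-2, with vehicle discs on matching plates.
6. Average brightness in rings around each disc and divide by the matching vehicle-disc profile. Take the range as the furthest radius at which this ratio stays above the variation among controls. On an AI-2 background, look for a modestly brighter zone within a glowing lawn.

Record the imaging time and background with each distance, and space your colonies using the range measured under the conditions closest to those they will meet.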